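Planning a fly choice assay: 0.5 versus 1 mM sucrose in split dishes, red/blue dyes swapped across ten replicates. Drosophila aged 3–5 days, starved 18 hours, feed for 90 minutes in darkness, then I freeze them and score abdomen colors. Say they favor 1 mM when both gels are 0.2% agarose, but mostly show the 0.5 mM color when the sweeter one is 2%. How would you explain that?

Raising agarose from 0.2% to 2% turns a barely set gel into a firm one, but it's worth checking what else could move the colors. The dyes can have tastes of their own and differ in visibility. However, that bias would follow the dye across your swaps, so it couldn't produce a consistent reversal that follows the gel.

Agarose could also affect access to the sugar. It doesn't appreciably bind sucrose, and a 2% gel is still about 98% water with pores far larger than the molecule, so it won't halve the concentration. A firm gel does give up liquid less readily, which could reduce dye intake per visit. That may contribute, but it is itself an effect of texture on feeding, and 90 minutes gives the flies ample opportunity to sample both sides. It means the colors report what they ate, rather than where they spent their time.

The likeliest explanation is that texture outweighs a modest sweetness advantage. Your equal-gel condition shows that the flies can distinguish the concentrations, but they give up the sweeter food when it is harder to eat. Mouthpart mechanosensation dampening the sugar response is a plausible mechanism, although establishing that would require silencing those neurons.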